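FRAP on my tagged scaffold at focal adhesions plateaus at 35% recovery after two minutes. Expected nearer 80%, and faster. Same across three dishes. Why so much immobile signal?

My first suspect is bleaching that the analysis hasn't corrected for, either during imaging or because the pulse depleted the cytoplasmic pool. Both lower the plateau reproducibly. Subtract background, normalise to whole-cell fluorescence at each time point, and scale from zero just after the bleach to one before it. If unbleached adhesions fade by more than about 10%, reduce the laser power and frame rate, and bleach just one small adhesion.

Next, since recovery is also slow, two minutes may be too short to reveal a second phase. Image every five to ten seconds for ten minutes, at 37°C with focus lock. Track the adhesion and exclude any that slide or shrink, because these mimic immobile signal.

If the corrected curve stays flat, the protein may really be stuck. Overexpression or a tag that oligomerises can do this, so compare dim and bright cells, and try mEGFP or the other terminus. Large, mature adhesions can also exchange differently, so match the adhesion type, coating and plating time behind your expected 80%.

The quickest check is to reanalyse your existing movies, then run GFP-paxillin with identical settings. If it also recovers poorly, look at the imaging and temperature. If it recovers well and your scaffold stays at 35% in dim cells with either tag position, I'd believe the stable pool.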